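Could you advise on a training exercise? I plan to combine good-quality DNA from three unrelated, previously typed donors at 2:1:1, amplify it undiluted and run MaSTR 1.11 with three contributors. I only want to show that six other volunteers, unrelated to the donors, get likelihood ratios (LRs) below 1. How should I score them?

Most people would worry about allele sharing within families, but your volunteers are unrelated to the donors.

I looked instead at the count you enter, since an incorrect setting passes its error to the results. Given a surplus contributor, the Simple ("sub-source") LR puts non-contributors above 1, probably because the spare component offers extra matches from locus to locus. That is why casework calls for the Overall ("sub-sub-source") LR, an average of whole-profile LRs over positions.

You, however, are putting three people into the tube and three into the model. At the correct count, both LRs put non-contributors far below 1. Run it as planned, read off each volunteer's Simple LR, and show the trainees those six values.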